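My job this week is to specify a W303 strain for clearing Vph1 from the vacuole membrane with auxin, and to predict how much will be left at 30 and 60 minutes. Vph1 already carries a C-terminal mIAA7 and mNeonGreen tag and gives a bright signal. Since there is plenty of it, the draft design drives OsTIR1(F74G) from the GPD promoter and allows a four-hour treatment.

A quick sign-off would get both the promoter and the timescale wrong. GPD can degrade more Vph1 before treatment yet leave more behind afterwards. I will use ADH1, which already provides ample receptor, and predict about 10% remaining at 30 minutes and under 5% at 60.

To check, I will add 0.5 µM adamantyl-auxin and divide each background-subtracted reading by its starting value, using tagged cells without receptor to reveal prior loss. The penalty varies by target and the evidence is limited, so only a side-by-side GPD strain would tell me its size here.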